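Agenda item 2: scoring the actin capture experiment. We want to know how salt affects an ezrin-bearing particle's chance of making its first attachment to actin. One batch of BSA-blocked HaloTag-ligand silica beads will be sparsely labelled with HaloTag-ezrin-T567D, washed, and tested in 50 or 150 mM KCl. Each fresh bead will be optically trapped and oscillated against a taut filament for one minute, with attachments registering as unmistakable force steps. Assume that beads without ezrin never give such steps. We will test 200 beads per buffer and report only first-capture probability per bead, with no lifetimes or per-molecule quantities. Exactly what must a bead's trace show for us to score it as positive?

The two groups of beads share their blocking, labelling and washing, and part company only at the assay buffer. Sparse labelling will leave some without ezrin and others with several molecules, but that distribution is common to both groups. It limits the attainable capture fraction without creating a salt effect, and no per-molecule claim depends on it.

Demanding repeated attachments might look more rigorous. An isolated event could, for instance, come from adsorbed ezrin that then pulls off the bead. That is still a first capture by an ezrin-bearing particle, however, and ezrin-free beads are stipulated to give no steps. Requiring a repeat would remove no false positives while mixing in survival and rebinding, either of which could depend on salt.

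A minimum lifetime or a single clean rupture would be similarly misplaced. The former selects for bond stability and the latter for single molecules, neither of which is being reported. Higher salt could shorten some contacts below detection, but the endpoint is an attachment that bears load, and those are stated to be unmistakable.

The remaining comparison is of opportunity. Each bead is fresh and receives the same minute against a taut filament, and this KCl range barely changes viscosity or trapping. Altered electrostatic screening between bead and actin belongs to the particle-level effect being sought. With 200 beads, each proportion has a 95% margin of at most about seven percentage points.

Score a bead positive if its trace shows at least one unmistakable attachment force step during its minute. One is enough, with no further requirement for repetition, duration or single-step release. Count each bead once and divide by all 200 tested in that buffer. I am confident this rule measures what you intend to report.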